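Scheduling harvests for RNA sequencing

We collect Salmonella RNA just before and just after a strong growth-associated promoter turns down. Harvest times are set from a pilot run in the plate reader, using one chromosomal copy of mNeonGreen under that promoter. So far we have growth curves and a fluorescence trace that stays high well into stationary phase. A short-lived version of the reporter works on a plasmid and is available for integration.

A hasty schedule would put both harvests too late, because stable mNeonGreen outlasts transcription. Integrating the plasmid version may also fail, since even the intermediate AAV degradation tag can erase a single-copy signal.

1. Add the slower ssrA tag ASV. mNeonGreen is unusually sensitive to tagging, so expect a half-life near an hour with over half the brightness retained.
2. Grow it beside untagged and nonfluorescent controls to see how much signal is available. Keep both reporters at the same locus, with ClpXP intact to degrade the tagged protein.
3. Measure decay in each relevant growth phase, because tag performance differs between labs. Treat sensitive cells with chloramphenicol and spectinomycin, then read every ten minutes for three hours.
4. Subtract background, divide by optical density, and find when the tagged-to-untagged ratio halves. This indicates how far fluorescence lags transcription.
5. Confirm that the reporter follows a known shutoff, then repeat the pilot. Bracket the decline with your harvests, allowing for the lag so that the first precedes repression.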